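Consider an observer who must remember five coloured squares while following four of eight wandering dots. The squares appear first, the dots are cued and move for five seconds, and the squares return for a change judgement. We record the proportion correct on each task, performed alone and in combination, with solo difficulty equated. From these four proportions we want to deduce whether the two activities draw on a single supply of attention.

Suppose they do, and tracking receives fraction w of that supply. Its cost is C = logit(solo accuracy) − logit(combined accuracy). As w approaches 1, C approaches zero, exactly as independence predicts, while memory pays.

Enclosing tracking within retention can encourage this allocation. Neither calibration nor answering tracking first constrains w.

We therefore need a schedule favouring neither task. Cue squares and dots simultaneously, maintain both equally long, present both probes together, and only then randomly request one answer. Priority is still possible, so verify that both costs exceed zero in each observer.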